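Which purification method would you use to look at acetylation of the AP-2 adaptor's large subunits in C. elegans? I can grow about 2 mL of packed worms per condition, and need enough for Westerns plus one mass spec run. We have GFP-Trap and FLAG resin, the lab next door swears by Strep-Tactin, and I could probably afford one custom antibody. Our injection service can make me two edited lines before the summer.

I'd use GFP-Trap on the endogenously tagged sigma subunit (aps-2), leaving both large subunits untagged, since even a small terminal tag may suppress a protein's acetylation. You already have the resin, and it binds tightly enough to capture scarce protein and survive harsh washes.

Spend the second line on alpha (apa-2). The large subunits run close together, and GFP shifts alpha clear of untagged beta. Alpha may tolerate the tag, but treat a blank alpha-GFP band as inconclusive and check it by mass spec of the sigma pulldown. APB-1 is shared with AP-1, and either bait, with the complex intact, assigns beta acetylation to AP-2.

Check the CGC for existing knock-ins first. For new lines, GFP plus 3xFLAG keeps both resins available. I'd tag the C termini and confirm that homozygotes grow normally and aren't dumpy or egg-laying defective, though that doesn't prove acetylation is intact.

1. Wash the worms well to remove bacteria, which carry acetylated proteins, then freeze as droplets and grind in liquid nitrogen. Process untagged N2 alongside.
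2. Thaw each 2 mL into 4 to 6 mL of 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol and 1% NP-40, with protease inhibitors, 10 mM nicotinamide and 2 µM trichostatin A.
3. Sonicate briefly and clear at 20,000 g for 20 minutes. Expect tens of milligrams of protein, and check the pellet for lost AP-2.
4. Bind to 30 to 50 µL of slurry for one to two hours at 4°C. Wash four times, including twice with 300 mM NaCl.
5. Elute in hot SDS sample buffer. Use 20% for Westerns with GFP and pan-acetyllysine antibodies, plus a silver stain to normalize for large subunit recovery.
6. Run the rest on a gel and submit both large subunit bands from the sigma pulldown. A visible colloidal Coomassie band is a good sign that you have enough. Have the search allow up to four missed cleavages, since acetylation blocks trypsin.

Pilot this on 0.5 mL of worms before committing your mass spec run.

FLAG is better if you want intact complex eluted gently with peptide. Strep-Tactin is cheap at scale, but worms' biotinylated carboxylases add background unless blocked with avidin.

Save the antibody money until mass spec finds a site, then order a site-specific acetyl antibody, since pan-acetyllysine antibodies miss many real sites.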